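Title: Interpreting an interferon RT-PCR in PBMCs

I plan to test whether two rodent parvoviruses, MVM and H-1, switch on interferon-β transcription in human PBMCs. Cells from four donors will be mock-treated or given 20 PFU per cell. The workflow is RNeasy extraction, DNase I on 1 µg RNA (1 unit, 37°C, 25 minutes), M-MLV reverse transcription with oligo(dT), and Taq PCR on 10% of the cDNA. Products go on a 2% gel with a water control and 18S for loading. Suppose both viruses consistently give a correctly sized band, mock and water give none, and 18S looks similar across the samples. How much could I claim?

Because the interferon-β gene has no introns, residual genomic DNA would give the same band as cDNA. To explain this pattern, however, DNA would have to survive column purification and DNase in both virus groups from every donor, yet never in the identically handled mocks. That is unlikely. A reaction without reverse transcriptase would confirm the point, but the negative mocks already argue strongly against it.

The 18S band is a coarse loading check, since this RNA is inefficiently primed by oligo(dT) and its PCR readily plateaus. Even so, equal RNA input makes a large, consistent loss of cDNA from the mocks alone improbable.

Material accompanying the viruses, such as endotoxin or producer-cell nucleic acid, could also stimulate PBMCs. This depends on stock purity and matters chiefly for crude lysates, where a matched uninfected preparation is the appropriate mock.

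The supportable claim is that exposure to either the MVM or the H-1 preparation induces detectable interferon-β mRNA in PBMCs from all four donors, consistent with transcription being switched on. The result is qualitative. It does not establish fold induction, relative potency, protein secretion, viral replication, or which cells and sensors are responsible.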